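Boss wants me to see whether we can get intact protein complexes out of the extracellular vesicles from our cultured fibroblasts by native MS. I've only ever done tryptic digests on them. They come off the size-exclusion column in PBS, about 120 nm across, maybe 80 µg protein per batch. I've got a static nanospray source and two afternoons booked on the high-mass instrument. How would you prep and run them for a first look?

I'd exchange them into ammonium acetate, sonicate and spray the vesicles directly. Expect a few abundant complexes at best, as 80 µg is lean, and pool two or three batches if possible.

The day before, exchange into 200 to 500 mM ammonium acetate, pH 7, using a prerinsed 100 kDa filter for five or six gentle rounds at 4 °C. Aim for 30 to 40 µL per batch, around 1 to 2 mg/mL after losses. Save a little for a digest, which will give you candidates for assigning masses.

On the first afternoon, tune on a standard such as alcohol dehydrogenase or GroEL. Sonicate half the sample in short bursts on ice, using a cup horn or bath for this volume, and spin at 10,000 g for five minutes. Dilute to about 0.3 mg/mL and load 2 to 3 µL into a 4 to 5 µm emitter at 1.2 to 1.5 kV. Scan m/z 2,000 to 20,000 at low resolution, stepping source activation from about 50 V towards maximum, then adding collision energy. Average several minutes per step.

Run aliquots with and without 5% (v/v) glycerol. It stabilises membranes and supercharges mildly, helping release complexes in the source for isolation. That suits protein-dense bacterial vesicles but may be too mild for yours if they're lipid-rich, so keep whichever resolves more complexes with a steady spray.

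Use the second afternoon to isolate and dissociate the best peaks. If you saw only lipid humps, extract the remaining half with DDM and exchange into ammonium acetate containing twice its critical micelle concentration, accepting that weak interactions may be lost.

Run a processed medium blank too, because serum albumin, ferritin and alpha-2-macroglobulin can masquerade as cargo.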